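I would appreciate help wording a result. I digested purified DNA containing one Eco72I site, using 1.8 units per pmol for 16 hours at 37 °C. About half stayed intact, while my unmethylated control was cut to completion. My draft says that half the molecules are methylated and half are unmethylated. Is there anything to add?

Hold that sentence, because uniformly hemimethylated DNA could give the same gel. Under your conditions, fully methylated sites resist, but sites methylated on either single strand are roughly half cut. A methyl bordering the cleavage position does not ensure protection, even with modest enzyme excess.

That figure is tentative, so digest matched unmethylated, fully methylated and both hemimethylated duplexes alongside your sample. Measure the hemimethylated fraction cut, h, and report incomplete methylation between your cut fraction C and C/h, capped at 100%. Yours could run from half the molecules to all of them.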